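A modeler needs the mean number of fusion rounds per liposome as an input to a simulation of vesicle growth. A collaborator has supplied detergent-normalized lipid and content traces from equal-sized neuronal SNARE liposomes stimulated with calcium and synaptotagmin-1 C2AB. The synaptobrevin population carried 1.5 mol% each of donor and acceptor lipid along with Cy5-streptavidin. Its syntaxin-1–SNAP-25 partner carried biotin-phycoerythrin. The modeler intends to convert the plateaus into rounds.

Lipid signals arise when dyes spread apart, and content signals arise when trapped probes bind. Define E = 1 − F/F₀ from dilution-corrected donor intensities before and after detergent. One fusion round halves dye density x, so the baseline-subtracted, normalized signal is

S = [E(x) − E(x/2)]/E(x),

or roughly 15–20% here.

Converting S into rounds assumes that dyes move only by fusion and that both populations participate evenly. If so, exchanging the probes between matched populations must leave the calibrated answer unchanged.

Either assumption could fail. Target SNAREs might extract dye without fusion. Alternatively, a few synaptobrevin liposomes might fuse repeatedly, giving products whose content probe ratio inverts upon exchange. One Cy5-streptavidin per two phycoerythrins yields more signal than the converse. These mechanisms remain unproven, but strong orientation dependence does occur with C2AB.

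The modeler therefore needs reverse-labeled reactions alongside the originals, from independent preparations matched in size, lipid concentration, protein incorporation and spectra. Calibrate E in both membranes and cross-titrate the content probes. Calculate rounds only if the orientations agree within preparation variability and contents mix. Otherwise, neither plateau nor their average belongs in the simulation.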